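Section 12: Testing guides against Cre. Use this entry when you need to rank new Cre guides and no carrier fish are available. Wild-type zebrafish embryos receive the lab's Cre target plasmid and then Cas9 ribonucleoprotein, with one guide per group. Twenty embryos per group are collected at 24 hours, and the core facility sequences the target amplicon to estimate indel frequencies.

1. Inject about 3 fmol of ribonucleoprotein, since plasmid targets need roughly twice the genomic dose.
2. Homogenize dechorionated, washed embryos in ice-cold isolation buffer. Avoid direct lysis, because cytoplasmic plasmid apparently remains unedited and masks indels.
3. Spin at 10,000 × g to collect nuclei, saving the supernatant.
4. Resuspend and pellet through 1 M sucrose at 5,000 × g, twice, to remove remaining cytoplasm. Run all spins for 8 minutes at 4°C.
5. Extract and amplify the pellet's DNA.
6. Compare its editing with the supernatant's to confirm enrichment, because this procedure has had little validation.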